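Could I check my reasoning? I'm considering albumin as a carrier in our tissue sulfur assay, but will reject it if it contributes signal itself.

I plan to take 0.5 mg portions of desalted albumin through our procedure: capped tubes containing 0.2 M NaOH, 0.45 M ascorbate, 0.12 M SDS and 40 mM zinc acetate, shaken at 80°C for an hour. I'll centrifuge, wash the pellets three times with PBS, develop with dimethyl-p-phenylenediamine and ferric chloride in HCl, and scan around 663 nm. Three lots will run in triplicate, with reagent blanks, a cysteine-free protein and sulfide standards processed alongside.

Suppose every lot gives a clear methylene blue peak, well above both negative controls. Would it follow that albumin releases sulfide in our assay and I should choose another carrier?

I start by asking whether albumin could plausibly yield sulfide under these conditions. It has seventeen disulfide bonds, and hot alkali can cleave these by elimination, producing persulfides and then sulfide, which zinc traps. Your 0.5 mg portion is roughly 7.5 nmol of protein, containing roughly 130 nmol of disulfide. Even modest conversion could therefore give measurable colour in a small assay volume.

Could something else produce the peak? Residual protein or precipitate could scatter light, but that gives a sloping background rather than a distinct band near 663 nm. Ordinary protein thiols do not readily form methylene blue, and the washes remove most soluble material. Sulfur from SDS or contaminated reagents should also appear in the reagent blank, while the cysteine-free protein tests for general effects of protein on the pellet.

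I also wonder about recovery. Ascorbate can interfere with the oxidative colour reaction, SDS can alter the dye's spectrum, and strong alkali converts some zinc to soluble zincate. However, zinc sulfide is extremely insoluble, washing limits carryover, and the processed standards check that trapping and development work. Losses would mainly hide a signal, so they would not explain the positive result you describe.

The remaining question is where the sulfur originates. It might come from structural disulfides damaged by the procedure, or from persulfides already on the albumin. Free sulfide contamination is unlikely across three desalted lots. Your experiment cannot distinguish the two bound sources, which would matter if you were claiming that native albumin carries a labile sulfur pool. Your decision does not depend on that, because either source would add signal that you could wrongly attribute to tissue.

So yes, I would run this as planned and, given that result, choose another carrier. I am highly confident that it would show albumin releases sulfide under your assay conditions, and that keeping it would risk inflating your tissue measurements.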